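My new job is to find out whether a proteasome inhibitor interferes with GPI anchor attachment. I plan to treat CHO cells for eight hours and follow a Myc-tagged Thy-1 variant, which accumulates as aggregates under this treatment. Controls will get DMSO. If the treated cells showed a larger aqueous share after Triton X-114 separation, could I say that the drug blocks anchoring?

The treatment changes the physical state of the thing being detected, and my assay depends on access to one site. When a site is covered more in one group, that group seems to have less of it. Neuroscientists meet this with nitric oxide synthase: routine fixation probably conceals it from antibodies, so neurons that contain it are scored negative.

For me, the site is the lipid, and the drug-induced clumps might shield it. Anchoring would read low in precisely the treated cells, and I could credit the drug with an activity it lacks.

So no, I could not say that yet. Aggregated protein can keep its anchor and still sit in the aqueous phase, probably with the lipid tucked inside. I will split both lysates and give half of each 3 M guanidine hydrochloride for 45 minutes before any separation. If the difference between groups disappears, masking is the likely explanation.

To establish anchoring I also need cleavage by the phospholipase PIPLC, and diluting the guanidine to 0.5 M is not enough for that enzyme. I will separate at that dilution, remove the aqueous layer thoroughly, and dilute the detergent phase twelvefold in 0.1% Triton X-114, reaching about 0.04 M before digestion.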